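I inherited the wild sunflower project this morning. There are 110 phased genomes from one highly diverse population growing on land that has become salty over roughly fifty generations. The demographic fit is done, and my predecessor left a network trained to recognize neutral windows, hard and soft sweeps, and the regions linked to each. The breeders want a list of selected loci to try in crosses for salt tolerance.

Fifty generations seems short for fixation, yet that network knows only completed sweeps. Keeping its soft calls won't save me: even centered partial hard sweeps would mostly come out as linked.

I'll retrain with four extra classes, namely partial hard, partial soft and linked versions of both. I need about 2,000 simulations per class under our demography, with partial endpoints uniform over 0.20 to 0.99. That should rescue most partial hard sweeps and barely hurt the existing categories. Since others report mixed success, I'll score both networks on fresh simulations before sending anything.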